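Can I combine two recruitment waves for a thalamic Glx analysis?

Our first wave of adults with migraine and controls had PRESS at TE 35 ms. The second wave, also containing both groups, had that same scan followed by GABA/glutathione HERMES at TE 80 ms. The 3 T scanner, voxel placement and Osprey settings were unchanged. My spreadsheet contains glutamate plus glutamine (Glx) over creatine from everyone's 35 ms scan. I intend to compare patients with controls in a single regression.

Best answer: A hasty analysis would see HERMES in the second protocol and discard or rescale that wave, losing good participants or creating an artificial offset.

Combining waves becomes a problem when some of the Glx values actually come from HERMES. Its sum spectrum avoids subtraction and retains all transients, yet in adults it generally yields more relative variation between people than the GABA difference spectrum, sometimes with a dependence on linewidth. Both can shuffle participants relative to short-TE PRESS, so multiplying by a constant cannot make them interchangeable with it. Not every lab finds this pattern, and you should check it in your second wave's paired scans if you ever want to use those estimates.

Every value in your spreadsheet comes from the same 35 ms PRESS protocol. Your single regression is appropriate, and you can run it in the ordinary way.

1. Apply one set of quality criteria to both waves while blind to diagnosis, looking at residuals, lipid contamination and linewidth.
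2. Calculate the mean, SD and coefficient of variation (SD/mean) for each wave. Around 15–25% is unsurprising for thalamic PRESS Glx/creatine.
3. Unblind, then check whether patients and controls differ in linewidth or signal-to-noise ratio.
4. Fit Glx/creatine against diagnosis, wave, linewidth and any prespecified covariates, such as age. The wave term allows for routine shifts between recruitment periods. With one scanner, you need no scanner term.
5. Examine the model residuals and look for influential observations.
6. Give the adjusted migraine difference and its confidence interval, describing it as a difference in the ratio to creatine.

State in your methods that Glx came from short-TE PRESS throughout. The added HERMES scans can supply GABA and glutathione for a separate analysis of the second wave.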